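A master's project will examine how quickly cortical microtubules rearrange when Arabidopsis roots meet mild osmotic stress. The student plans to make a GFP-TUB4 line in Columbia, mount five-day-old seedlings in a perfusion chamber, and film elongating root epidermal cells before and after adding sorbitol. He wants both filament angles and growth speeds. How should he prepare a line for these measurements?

Question 1. Which form of TUB4 should he tag, and why?

He should use T166A, in which threonine 166 becomes alanine. This choice matters most. The obvious construct, wild-type GFP-TUB4 under its own promoter, gives labelled arrays in shoots but cytosolic fluorescence in roots. He could select handsome lines from their cotyledons and have nothing to trace in the chamber. T166A labels root microtubules strongly. The kinase NEK6 phosphorylates Thr166 in vitro, and escape from phosphorylation is the probable explanation, although the benefit does not depend on that being right.

Question 2. How should he build and screen it?

He introduces T166A into full-length TUB4 cDNA, using alanine specifically, since T166D brings no improvement. He places it in pGWB6 for an N-terminal GFP tag, with the 35S promoter exchanged for the 1535 bp upstream of the TUB4 start codon. Leaving 35S in place can reduce seedling growth and survival. He transforms ordinary Columbia, retaining its endogenous tubulins, and keeps to this isotype and tag because the fix may not extend to others.

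He then images elongating root epidermis from several lines alongside the wild-type fusion. He should see strong filaments, though some background may remain. Very little fluorescence suggests an expression problem. If a line is bright but diffuse, he stains sibling roots with anti-tubulin, and intact stained arrays then point to poor incorporation.

Question 3. What must he establish before adding sorbitol?

He needs to show that the reporter leaves the baseline behaviour intact. Plants with this construct look normal, but a small effect could be confused with a stress response. He measures root elongation and twisting beside untransformed Columbia and checks microtubule growth speeds against an independent reporter, such as a plus-end marker. He then takes a clearly labelled T166A line that matches those controls into the perfusion experiment.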